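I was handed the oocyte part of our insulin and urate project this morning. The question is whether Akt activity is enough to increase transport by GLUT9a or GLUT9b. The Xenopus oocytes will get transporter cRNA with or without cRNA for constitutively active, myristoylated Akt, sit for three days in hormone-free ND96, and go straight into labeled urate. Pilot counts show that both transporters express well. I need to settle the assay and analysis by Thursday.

Most people would run the uptake in ND96 and compare oocytes with and without the kinase. Is there any reason for me to do otherwise?

There would be if I were adding insulin and counting on the oocyte's own receptor. Then even 2 mM K⁺ could bury a severalfold effect and reverse the apparent order of the isoforms, and I would swap the KCl for NaCl during treatment and uptake. But these oocytes never see insulin. The Akt is already active and sits downstream of the receptor, so I have no receptor response to unmask. Taking out K⁺ would make the conditions less physiological and might move the two baselines by different amounts. I'll use ND96.

First, I'll divide each frog's oocytes among transporter alone, transporter plus active Akt, and transporter plus kinase-dead Akt, keeping the transporter cRNA dose fixed. The dead kinase controls for the burden of translating a second message. Water-injected and kinase-only oocytes will supply the backgrounds.

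Second, I'll run a short time course at 25°C and choose an interval over which even the fastest group stays linear.

Third, I'll incubate all groups in labeled urate in ND96 for that interval, wash them in ice-cold buffer, then lyse and count the oocytes individually.

Fourth, I'll blot spare oocytes for the kinase and a phosphorylated Akt substrate, so that I can interpret a flat result. I'll blot for GLUT9 as well, since three days of kinase activity could change its abundance.

Finally, I'll subtract the matching backgrounds and calculate the ratio and difference between active-kinase and control uptake for each isoform. I'll repeat this with at least three frogs and make comparisons within each batch. That will answer whether Akt is sufficient in oocytes, and the buffer already on my shelf will do.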